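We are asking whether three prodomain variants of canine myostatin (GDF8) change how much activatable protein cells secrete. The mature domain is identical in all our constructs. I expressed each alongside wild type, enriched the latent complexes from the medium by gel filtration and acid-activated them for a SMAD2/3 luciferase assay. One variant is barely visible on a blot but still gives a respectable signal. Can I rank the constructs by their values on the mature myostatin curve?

The faint variant with a respectable signal deserves attention first. Acid can generate reporter activity from co-purified host material, which would flatter your weakest construct most. A standard curve cannot tell the sources apart.

Rank by the activity lost on adding 100 nM GASP1, which is selective for GDF8 and GDF11. Establish that it fully blocks a similar dose of standard. For each construct, convert non-saturating responses into myostatin equivalents, subtract the value with GASP1 from the value without, and correct for dilution. Do this for every preparation, since little is known about how background varies.

Prepare an empty-vector mock with matching volume, concentration and fractions. Incubate it, the variants and buffer at pH 2.5 for an hour before neutralizing. Look for GASP1-resistant signals near the mock's, consistent estimates across dilutions and recovery of standard added to activated mock. If the faint variant is mostly background, repurify before ranking it.

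Finally, test unacidified complexes on reporters transfected the preceding day with the tolloid protease TLL2, using mock, GASP1 and protease-free controls. Cleavage and acid can differ in efficiency, so the values need not match.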